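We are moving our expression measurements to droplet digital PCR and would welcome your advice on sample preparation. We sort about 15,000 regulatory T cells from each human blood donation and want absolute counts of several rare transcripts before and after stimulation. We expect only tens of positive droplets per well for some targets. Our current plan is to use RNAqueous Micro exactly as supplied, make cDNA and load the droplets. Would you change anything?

I would change the kit. A droplet holding a matching genomic fragment scores as positive just as one holding cDNA does, which matters greatly at your counts. The bundled DNase in RNAqueous Micro may leave such fragments, and a repeat digestion does not guarantee their removal. RNeasy Plus Micro should eliminate nearly all of them through its gDNA Eliminator column alone. That expectation comes from a small body of embryo work, so validate it on 15,000 of your cells.

Prepare about five extracts with DNA removal and five without, then expose half of each to Heat&Run DNase. Make droplets from 2 ng of RNA that has not been reverse transcribed. Measure a reference gene with primers that amplify genomic DNA, and also Alu, whose abundance uncovers contamination even when the gene wells are empty. Dilute samples that saturate the droplets. No-template controls are essential because reagents often carry some human DNA.

For each assay, divide the treated concentration by the untreated concentration, correcting for dilution, to obtain the fraction left. Slight Alu signal above background makes extra digestion optional. Reference gene signal above background calls for the digest and another test.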